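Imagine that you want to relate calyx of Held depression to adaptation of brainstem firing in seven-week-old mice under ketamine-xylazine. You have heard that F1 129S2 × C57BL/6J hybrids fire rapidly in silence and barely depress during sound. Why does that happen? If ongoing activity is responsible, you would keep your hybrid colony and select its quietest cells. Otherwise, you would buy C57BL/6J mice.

**What is known.** Hybrid cells fire spontaneously at around 60 Hz, about double the C57BL/6J rate, and sound weakens their synapses very little. Within wild-type C57BL/6J mice, slowly firing cells depress most.

**Possible causes.** The reason has not been settled: ongoing firing might depress the synapses before sound arrives, or they might be intrinsically resistant to depression. On the second account, picking quiet cells means picking a particular kind of synapse.

**Choice.** Buy C57BL/6J. Searching the hybrids for quiet cells stakes the project on finding enough of them and on their depressing well. In young C57BL/6J mice, about half of cells fire below 20 Hz and those lose around 40% of their strength, whichever explanation is right.

**Procedure.**

1. Anesthetize the mice with intraperitoneal ketamine at 65 mg/kg and xylazine at 10 mg/kg. Verify hearing by auditory brainstem response.
2. Obtain juxtacellular recordings from principal neurons and log the spontaneous rate of each.
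3. After 200 ms of silence, deliver two 400 ms noise bursts (2–40 kHz, 80 dB SPL) spaced by 40, 80, 160, 320, 640 or 1280 ms. Fill out each sweep to 4 s with silence. Driven firing should settle near 150 Hz.
4. Track the maximum rising slope of the EPSP, which remains measurable when the peak runs into the spike. Express the mean for the last 50 ms of burst one as a fraction of the pre-sound baseline.
5. Fit recovery with a single exponential, expecting an average time constant of roughly 200–250 ms.
6. Measure firing adaptation from the same sweeps.

Relate adaptation to depression separately for cells below and above 20 Hz, and state each conclusion for the firing class it came from.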